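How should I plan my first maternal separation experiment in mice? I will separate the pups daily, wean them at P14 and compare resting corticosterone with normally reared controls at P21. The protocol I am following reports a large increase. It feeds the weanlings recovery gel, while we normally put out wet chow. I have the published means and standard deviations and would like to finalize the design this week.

Choose the weaning diet first, because it can decide whether there is any rise to detect. Recovery gel alone tends to lower weight and raise corticosterone, plausibly because it is low in protein and fat and lacks vitamins. Wet chow leaves both near control values, and gel plus chow has weaker effects than gel alone.

1. For separation with adequate nutrition, use moistened complete chow and consider behavior or stress reactivity as your primary outcome. If you need elevated corticosterone, use gel alone and call the model combined separation and nutritional stress.

2. To replicate, match the product, formulation, amount, feeding window and chow access. Read the composition sheet, since some gels are complete and recipes change. A starting regimen is one cup for up to four pups, or two for larger litters, replaced every two to three days.

3. Agree on humane endpoints that cover failure to grow. Never swap chow for recovery gel to improve growth, and record rescue chow as a treatment change.

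4. Do not reuse the published effect on another diet, even discounted. Pilot controls against separated pups on each candidate diet, with several litters each. You need about 16 × (SD/difference)² litters per group for 80% power at two-sided α = 0.05, using the SD of litter means. If the difference is near zero, reconsider the diet or outcome.

5. To attribute an effect to daily separation, add unseparated pups weaned early onto the same diet.

6. Plot corticosterone against weight within each diet and sex. A rise confined to underweight pups suggests a nutritional contribution without proving it. Normal values on chow do not mean the procedure failed.

The evidence is limited to C57BL/6J at P21, may overstate certainty by counting littermates separately, and identifies no particular nutrient, so rely on your pilot.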